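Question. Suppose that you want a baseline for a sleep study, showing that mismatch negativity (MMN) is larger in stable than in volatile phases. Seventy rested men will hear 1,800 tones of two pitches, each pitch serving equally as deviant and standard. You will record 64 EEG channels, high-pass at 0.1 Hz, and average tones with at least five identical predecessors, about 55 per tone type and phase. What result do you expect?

Model answer. Acoustic differences might seem to threaten the comparison, but they cancel because both pitches fill both roles.

More important, the target is a difference between two differences, estimated from a small selection of the data. Such a quantity collects noise from four averages and is usually smaller than the effect it modifies. Here the selection is the five-tone rule, and gentle filtering leaves drift in each surviving trial. The phase interaction has about twice the error of the overall MMN. I therefore expect a convincing MMN, with a real chance of missing its modulation and wrongly declaring the baseline insensitive to context.

The design should require only two identical predecessors in both phases, with the third tone of each run as the standard. At 85:15 tone probabilities, this nearly doubles the deviants and cuts error by about 25%. Prespecify that rule as primary, and keep five as a sensitivity analysis.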